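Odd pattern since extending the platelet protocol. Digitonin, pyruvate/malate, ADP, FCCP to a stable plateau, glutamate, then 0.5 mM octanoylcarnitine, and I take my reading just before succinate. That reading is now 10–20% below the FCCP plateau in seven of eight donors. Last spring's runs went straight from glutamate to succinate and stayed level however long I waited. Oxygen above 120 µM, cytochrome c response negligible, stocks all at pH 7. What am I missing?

It's most likely the octanoylcarnitine itself. At 0.5 mM it can lower uncoupled NADH-linked respiration in permeabilized platelets, and your spring runs argue against drift. The mechanism and dose dependence are uncertain, and the drop alone doesn't mean defective fat oxidation.

Leave it out when measuring electron transfer capacity. Measure fat oxidation in a parallel, coupled chamber: add ADP and 0.1 mM malate, then octanoylcarnitine and cytochrome c, and subtract the low-malate rate. For existing runs, take NADH-linked capacity from before octanoylcarnitine, and treat later readings, even with succinate, as possible underestimates.

To confirm, split one sample and, after glutamate, titrate octanoylcarnitine through 0.05, 0.1, 0.2 and 0.5 mM in one chamber, giving matched vehicle to the other. If only the first falls, it's the octanoylcarnitine. If both fall, suspect the vehicle or syringe carryover. You can also repeat with slightly less FCCP, in case the addition tips a just-optimal dose into inhibition.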